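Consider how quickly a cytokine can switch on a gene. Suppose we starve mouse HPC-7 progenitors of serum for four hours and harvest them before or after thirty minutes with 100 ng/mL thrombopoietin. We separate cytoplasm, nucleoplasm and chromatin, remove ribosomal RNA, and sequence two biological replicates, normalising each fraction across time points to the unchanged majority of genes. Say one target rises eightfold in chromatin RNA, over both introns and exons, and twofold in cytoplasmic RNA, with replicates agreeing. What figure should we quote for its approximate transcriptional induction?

Nascent RNA stays attached to chromatin through the polymerase making it, and introns are usually removed and degraded within minutes. The chromatin fraction therefore follows current transcription closely. Cytoplasmic RNA is an accumulated pool, which changes only as new messages are exported and old ones decay.

We might wonder whether carry-over between fractions has distorted the comparison. However, contaminating cytoplasmic RNA has risen only twofold, so it would pull the chromatin figure down. It is also spliced, so substantial contamination would make the exons rise less than the introns. Here they rise equally. Losing a similar share of chromatin RNA at both time points would leave the ratio unchanged, and the replicates agree.

We should therefore quote an approximately eightfold induction of transcription at thirty minutes, relative to the starved cells. The twofold cytoplasmic rise is what we would expect this early, while new messages are still being processed and added to those already present.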